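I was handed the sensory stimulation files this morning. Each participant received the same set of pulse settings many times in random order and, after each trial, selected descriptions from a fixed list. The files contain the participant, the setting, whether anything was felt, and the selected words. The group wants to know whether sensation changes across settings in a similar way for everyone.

My first thought is to correlate word proportions. But what if someone moves from "flutter" to "hum" just where someone else moves from "throb" to "prickle"? I would call that disagreement, even after subtracting baselines, because different columns moved. I need each person's own measure of how different two settings are.

I'll drop unfelt trials and tabulate proportions by setting and word. For each person, I'll run centered, unscaled principal component analysis, retain 95% of the variance, and compute Euclidean distances between settings. The distances do the real work, and the components barely alter them. Then I'll correlate the entries above the diagonal between every two people and average Pearson's r.

For uncertainty I'll jackknife participants, and for chance I'll shuffle setting labels. I should also see whether one sharp boundary, or intensity alone, accounts for the pattern.

Even strong agreement won't show that they feel identical things. Support for this approach is still slim, so I'll ask whether we can collect direct dissimilarity ratings as a check.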